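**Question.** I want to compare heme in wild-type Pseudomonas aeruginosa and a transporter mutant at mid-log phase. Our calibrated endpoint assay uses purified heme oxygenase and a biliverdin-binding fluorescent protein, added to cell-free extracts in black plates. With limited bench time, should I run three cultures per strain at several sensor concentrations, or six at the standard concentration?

**Best answer.** Your detector consumes what it detects, and every sample gets it. Inside living cells, a probe that acts on its target can alter the biology being compared. Lifeact, for instance, partly repairs a yeast mutant's shape while labelling its actin, probably by affecting actin turnover. Likewise, bacteria carrying a heme oxygenase sensor aren't sensor-free even when uninduced, and a mutant's apparent heme shortage can flip to an excess without it.

For that to happen, though, the cells must grow with the sensor. Yours are broken open before they meet it, so it cannot influence how much heme they accumulated. Consumption in the well is simply the assay working.

Choose six independent cultures at the standard concentration, read them against your usual curve, and compare heme per unit biomass.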